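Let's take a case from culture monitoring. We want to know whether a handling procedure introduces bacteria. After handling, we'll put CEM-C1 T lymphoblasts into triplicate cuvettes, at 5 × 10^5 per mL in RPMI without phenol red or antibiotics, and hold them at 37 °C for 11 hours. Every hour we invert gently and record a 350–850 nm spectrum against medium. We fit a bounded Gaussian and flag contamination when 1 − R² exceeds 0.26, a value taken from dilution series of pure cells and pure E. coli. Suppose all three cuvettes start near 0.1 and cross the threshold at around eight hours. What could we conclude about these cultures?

Your alarm responds to spectral shape, so we should ask whether anything besides bacteria could reshape the spectrum in eight hours. Lymphoblasts, roughly 10 µm across, give a broad hump over this range, whereas micron-sized bacteria give extinction that climbs towards the blue, spoiling the bounded Gaussian fit.

T-cell growth is one candidate. With a doubling time of roughly a day, the cells would increase by only about a quarter. More cells of the same size mainly scale the spectrum, which barely changes R², and your pure-cell dilution series already covers the effect of concentration.

Debris is a fairer concern, since small fragments scatter somewhat like bacteria and a dilution series doesn't reproduce ageing in a cuvette. However, going from 0.1 to beyond 0.26 would need a substantial part of the population to die and fragment. These cells start with a normal spectrum, at a comfortable density, and receive only gentle inversion. Some pH drift is possible, but extensive disintegration within eight hours is unlikely unless the handling is itself severely damaging.

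Bacteria, by contrast, can double roughly every 30–60 minutes in warm, antibiotic-free medium. Eight hours allows a several-hundredfold to tens-of-thousands-fold increase, which readily explains a clean-looking start followed by a crossing in all three cuvettes.

The reasonable conclusion is that all three cultures contain growing bacteria, initially below the optical detection limit. The eight hours marks when they became detectable, and doesn't identify the species or give an exact starting count. You should see the blue end keep rising through hour 11, and plating the final samples would confirm it. To attribute the contamination specifically to the handling, rather than to the stock, medium or cuvettes, you need a matched unhandled culture that stays below threshold.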